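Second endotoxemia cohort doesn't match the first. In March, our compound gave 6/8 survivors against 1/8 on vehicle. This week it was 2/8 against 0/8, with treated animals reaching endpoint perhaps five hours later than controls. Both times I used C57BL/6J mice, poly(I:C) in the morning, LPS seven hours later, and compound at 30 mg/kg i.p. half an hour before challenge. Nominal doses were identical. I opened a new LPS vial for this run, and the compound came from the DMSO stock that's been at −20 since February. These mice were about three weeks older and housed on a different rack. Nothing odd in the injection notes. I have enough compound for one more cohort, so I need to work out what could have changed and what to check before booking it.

My best bet is that the new LPS gave a stronger challenge. Potency varies between lots and preparations, and a harsher hit can turn rescue into delay. Compare lot numbers, EU/mg and vehicle times to endpoint. Earlier endpoints this week would support a harsher challenge.

Next is the compound, since DMSO absorbs water and stocks can precipitate or degrade. Check concentration and purity by LC-MS, compare its cell IC50 with fresh powder if available, and look for cloudiness in the dosing vehicle.

Third is the mice. Older, heavier animals get more LPS when dosed by weight and may be more sensitive. The rack is less likely.

The runs may also differ less than they appear to. Both favor treatment, and 6/8 versus 2/8 gives a Fisher's p of about 0.13.

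Before booking, titrate the new LPS without compound at a quarter, half and the full dose, using three or four primed mice each and your usual humane endpoints. Choose the lowest dose that reproduces March's vehicle timing, and reserve single-use aliquots of that well-vortexed LPS and the poly(I:C). Then match March's age and sex, randomize within cages and score blind. Record temperatures and collect plasma for IL-1β at about four hours, so the last cohort is informative even if survival is ambiguous.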